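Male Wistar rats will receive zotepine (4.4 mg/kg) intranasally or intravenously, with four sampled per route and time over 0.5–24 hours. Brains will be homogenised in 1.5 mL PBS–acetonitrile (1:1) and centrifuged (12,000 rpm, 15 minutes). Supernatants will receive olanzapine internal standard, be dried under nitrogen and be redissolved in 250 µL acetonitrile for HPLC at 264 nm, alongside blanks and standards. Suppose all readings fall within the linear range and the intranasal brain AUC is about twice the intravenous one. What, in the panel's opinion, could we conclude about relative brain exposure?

Let's imagine the twofold result proves wrong despite clean blanks and good standards. What could they have missed? Zotepine is lipophilic, so some could leave with the brain pellet, before the internal standard is added. That would lower absolute concentrations and could distort a brain-to-plasma ratio. But we are comparing brain with brain, processed identically, so a proportional loss divides out. To create our result, recovery would have to be twice as high after nasal dosing. That is implausible for the same molecule in the same tissue at broadly similar concentrations.

We could also miss an early intravenous peak before 0.5 hours. To erase the difference, however, that first half-hour would need to contribute extra intravenous area equal to the whole measured intravenous AUC. For a drug that partitions into tissue and persists for hours, it is more likely to trim the ratio than abolish it.

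We can conclude that, at the same dose, intranasal administration gives about twice the total brain exposure to zotepine over 0.5–24 hours. Absolute concentrations would need a recovery measurement, and attributing the advantage to direct nose-to-brain transport would need plasma AUCs, but the relative comparison stands.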